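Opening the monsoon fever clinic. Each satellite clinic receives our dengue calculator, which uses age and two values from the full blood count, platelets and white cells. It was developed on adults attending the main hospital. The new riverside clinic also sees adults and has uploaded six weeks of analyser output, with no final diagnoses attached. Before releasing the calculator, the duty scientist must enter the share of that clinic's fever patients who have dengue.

Most people would first estimate the share from the uploaded counts, by averaging predictions or running expectation-maximisation. Neither is dependable. Averaging drifts towards the hospital's prevalence, and expectation-maximisation can amplify small, unrelated site differences.

1. Send consecutive eligible patients for dengue confirmation, because selecting by score biases the share. Allow about 100 for ±10 percentage points.
2. Enter the confirmed fraction, so that predicted odds are multiplied by local disease odds divided by training disease odds.
3. Verify calibration on further confirmed patients, since a correct share cannot fix every mismatch.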